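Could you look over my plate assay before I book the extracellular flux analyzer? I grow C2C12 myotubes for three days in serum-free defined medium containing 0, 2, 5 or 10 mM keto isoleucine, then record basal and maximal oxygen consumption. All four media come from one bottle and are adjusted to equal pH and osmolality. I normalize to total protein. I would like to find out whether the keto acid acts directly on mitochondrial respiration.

Measure riboflavin in all four completed media before any goes onto cells. Keto isoleucine can deplete it even in freshly mixed medium, and your top dose might leave less than half. Riboflavin provides cofactors for the TCA cycle and respiratory chain, so a tidy dose response could reflect a graded vitamin shortage. Sharing a bottle does not protect you from this. Thiamine is a weaker suspect, because it forms adducts in warm medium without appreciably declining.

Use LC-MS with isotope-labeled riboflavin so that a suppressed signal cannot pass for a loss. Also incubate cell-free wells beside the myotubes and assay them at each medium change. Equal levels throughout mean you can proceed as planned.

If the gap exceeds assay scatter, add wells with keto acid plus riboflavin restored to the control level, or wells without keto acid and with equally low riboflavin. Verify those concentrations. An effect that disappears on restoration points to the vitamin, while one that persists is not explained by its shortage.

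This loss is sparsely documented and its biological consequences are unsettled, so let your own wells decide.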